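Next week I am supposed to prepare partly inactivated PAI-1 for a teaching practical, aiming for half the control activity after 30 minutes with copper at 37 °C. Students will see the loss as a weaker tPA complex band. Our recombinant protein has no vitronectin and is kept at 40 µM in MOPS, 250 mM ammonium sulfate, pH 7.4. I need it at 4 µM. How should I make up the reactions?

Diluting with storage buffer would leave the students nearly identical bands, since that much ammonium sulfate suppresses copper inactivation. I want 100 mM in the tube. My tenfold dilution contributes 25 mM, so the other ingredients must supply 75 mM of the final concentration. I will try zero and 5–1000 µM CuSO₄ in 50 mM MOPS, readjusted to pH 7.4. Sensitivity probably returns on dilution, but perhaps not instantly, so I need a rehearsal. I will use whichever dose halves the band relative to incubated copper-free protein, probably near 150 µM.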